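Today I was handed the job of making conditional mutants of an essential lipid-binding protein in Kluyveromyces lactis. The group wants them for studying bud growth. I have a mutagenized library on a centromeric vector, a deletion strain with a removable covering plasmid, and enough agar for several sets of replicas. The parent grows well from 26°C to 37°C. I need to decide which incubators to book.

Most people would book 26°C and 37°C, then go hotter if nothing appeared. But heat also provokes responses that may hide defects. In Saccharomyces, certain plasmid-borne boi1 mutants fail at 35°C and grow at 37°C, possibly helped by extra PI(4,5)P2. I don't know whether my yeast does anything similar, but adding 33°C and 35°C is cheap insurance. I'll measure the shelves and keep any colony that grows at 26°C and fails on a warmer plate, regardless of recovery higher up. Dilutions beside the parent will then set each mutant's working temperature.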